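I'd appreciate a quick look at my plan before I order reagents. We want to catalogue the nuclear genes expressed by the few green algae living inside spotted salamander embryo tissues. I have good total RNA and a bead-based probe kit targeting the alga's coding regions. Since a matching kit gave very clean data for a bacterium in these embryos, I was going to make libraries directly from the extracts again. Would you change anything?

Yes, isolate polyadenylated RNA first, then make libraries and capture. Probes that work cleanly for bacteria can still leave a eukaryote's data crowded with multimapping rRNA. Without selection, anticipate 20-30% of algal reads being countable, nearer 20% with so few cells, and more faint genes missing from your catalogue. With it, anticipate roughly 50%.

This varies among laboratories, so sequence your most alga-poor sample first, mapping to all partners and keeping multimappers to expose rRNA. Then order reads equal to your desired counts divided by the product of the measured algal and coding fractions, allowing extra for duplicates.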